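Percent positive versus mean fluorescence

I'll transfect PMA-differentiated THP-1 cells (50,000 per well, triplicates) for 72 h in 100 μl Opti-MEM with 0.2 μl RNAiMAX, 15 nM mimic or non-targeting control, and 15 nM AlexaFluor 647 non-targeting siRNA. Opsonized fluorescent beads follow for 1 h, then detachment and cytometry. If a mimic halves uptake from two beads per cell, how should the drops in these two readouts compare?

Mean fluorescence tracks the number of beads, whereas percent positive records only whether a cell has at least one. With approximately Poisson uptake, the negative fraction is about 14% at two beads per cell and 37% at one. The question is whether any reagent or handling step disturbs that relationship.

RNAiMAX and duplex RNA can stress or activate macrophages, particularly over three days in Opti-MEM. However, 0.2 μl of lipid per 100 μl and 30 nM total RNA are ordinary, mild conditions, and differentiated THP-1 cells are non-dividing and generally tolerate them. The control receives the same lipid, medium, tracer and RNA load. Distortion would require substantial mimic-specific death or selective loss of the most phagocytic cells, and nothing given suggests either.

The AlexaFluor 647 tracer also adds fluorescence to the cells. It would matter if it spilled into the bead channel strongly enough to rival one bead, but a far-red label is readily separated from the usual bright green or orange beads, and it is present in both arms.

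Detachment may leave some opsonized beads on the cell surface, adding a background that shrinks both drops. As a rough example, 0.2 residual beads per cell would turn a 50% fall in the mean into about 45%. That would soften the effect without changing which readout responds more.

Mean fluorescence should therefore show the larger drop. Across all live cells, after background subtraction, it should fall by about 50%, while percent positive falls from roughly 86% to 63%, which is 23 percentage points or 27% in relative terms. If the mean is taken only among positive cells, it falls from about 2.3 to 1.6 bead equivalents, or 32%. Uneven uptake between cells will shift the exact percentages, but the whole-population mean remains the more sensitive and proportional readout.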